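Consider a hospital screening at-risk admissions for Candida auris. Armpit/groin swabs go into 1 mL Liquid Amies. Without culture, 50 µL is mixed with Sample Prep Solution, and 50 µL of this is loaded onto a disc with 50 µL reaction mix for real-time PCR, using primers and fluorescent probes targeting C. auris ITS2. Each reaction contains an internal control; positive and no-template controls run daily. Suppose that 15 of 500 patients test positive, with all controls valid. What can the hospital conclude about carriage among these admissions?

About 3% of these at-risk admissions have detectable C. auris on their skin, with a 95% confidence interval of roughly 2–5%. The 15 patients should be managed as carriers, with contact precautions and appropriate room disinfection.

Could related yeasts or other skin microbes account for the positives? They would need sequences closely matching both primers and the probe. ITS2 differs substantially between C. auris and even its close relatives in the C. haemulonii complex, common skin yeasts are more distant still, and bacteria lack this target. The familiar misidentifications of C. auris arise with biochemical identification methods, so cross-reaction is an unlikely explanation for these PCR results. The clean no-template controls also argue against reagent contamination, while valid internal controls argue against inhibition among the 485 negatives.

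A positive skin screen indicates colonization and does not by itself call for antifungal treatment. Culture can supply isolates for susceptibility testing or typing, but precautions should begin on the PCR result.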